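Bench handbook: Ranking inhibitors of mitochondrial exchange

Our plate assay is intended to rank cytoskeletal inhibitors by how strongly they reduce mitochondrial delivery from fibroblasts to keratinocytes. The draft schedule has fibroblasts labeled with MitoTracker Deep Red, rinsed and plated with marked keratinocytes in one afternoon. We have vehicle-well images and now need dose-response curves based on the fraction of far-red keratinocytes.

Move labeling to the previous day. Freshly labeled fibroblasts leak dye into keratinocytes, which can make an effective inhibitor look weak.

1. After staining, rinse with PBS and wash five times with medium to remove external dye.
2. Leave the fibroblasts attached in dye-free medium overnight, ideally for 24 hours, because internal dye escapes slowly.
3. Harvest and wash twice to avoid carrying that dye forward.
4. Before fitting curves, verify that keratinocytes beneath donors in a 0.4 µm insert stay unstained for the assay's duration, since this timing is established for few cell types.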